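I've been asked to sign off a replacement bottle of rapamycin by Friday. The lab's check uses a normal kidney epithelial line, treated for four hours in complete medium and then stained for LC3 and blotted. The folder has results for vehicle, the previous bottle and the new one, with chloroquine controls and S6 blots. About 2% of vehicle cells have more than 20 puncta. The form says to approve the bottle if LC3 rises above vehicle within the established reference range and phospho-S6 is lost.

Is a rise the right thing to demand here? It can be the wrong demand when cells already run autophagy hard, as in some renal carcinomas where a third or more are punctate without treatment. An mTOR inhibitor can then accelerate clearance enough to shrink the LC3 pool, and good drug fails the check.

Our vehicle cells are at 2%, though. There is hardly any standing pool of puncta to clear, and the form's reference range already describes an increase in this line at four hours. The ordinary reading applies, and I'll use the form as written.

I'll confirm that at least 200 cells were counted per condition, then divide the new bottle's punctate percentage and actin-normalised LC3-II by their vehicle values. The previous bottle should show its usual increase, and chloroquine should cause accumulation. For phospho-S6 relative to total S6, I'll read the lanes without chloroquine.

If the new bottle raises LC3 into range and shuts off S6 phosphorylation, I'll sign it off as active. If it doesn't, I'll set it aside for a repeat.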